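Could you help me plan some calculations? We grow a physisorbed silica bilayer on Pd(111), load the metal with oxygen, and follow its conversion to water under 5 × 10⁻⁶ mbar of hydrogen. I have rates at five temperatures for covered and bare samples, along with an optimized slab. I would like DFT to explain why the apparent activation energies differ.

Compute the whole pathway twice, with the film fully relaxed and with it pinned laterally, and take both through to predicted rates. Your data don't locate the sheet during reaction, and its alignment with the metal can move a barrier by around 0.7 eV. Relaxation lets it slide to suit every intermediate, while pinning forbids sliding that may be real, so treat them as limiting cases. Avoid freezing it entirely, which prevents lifting and probably exaggerates repulsion.

1. Build all states from your optimized slab, always relaxing the adsorbates and upper palladium layers.
2. For the pinned series, hold x and y of every film atom at their starting values and leave z free. For the relaxed series, free all film coordinates and record the sliding.
3. Run nudged elastic bands within each series and on bare palladium, never mixing energies. Use low oxygen coverage for hydrogen dissociation and intermediate coverage for water formation.
4. Include hydrogen entry and water escape through each silica layer, since endpoint energies miss these barriers. For hydrogen adsorption and desorption, take the path's highest point as the transition state.
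5. Convert free energy barriers using k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors, and solve a separate kinetic model for each series.
6. Scale each step's forward and reverse constants together to see which affect the rate. A large disagreement over water formation may be irrelevant if hydrogen entry is in control.
7. Estimate trapped water coverage as its formation rate per site divided by its escape constant, and recheck if you raise the pressure.
8. Compare rates and apparent activation energies with your measurements.

Trust what both series support, and give ranges elsewhere. Absolute rates may be off by orders of magnitude, and your measurements may not reveal which treatment is right.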